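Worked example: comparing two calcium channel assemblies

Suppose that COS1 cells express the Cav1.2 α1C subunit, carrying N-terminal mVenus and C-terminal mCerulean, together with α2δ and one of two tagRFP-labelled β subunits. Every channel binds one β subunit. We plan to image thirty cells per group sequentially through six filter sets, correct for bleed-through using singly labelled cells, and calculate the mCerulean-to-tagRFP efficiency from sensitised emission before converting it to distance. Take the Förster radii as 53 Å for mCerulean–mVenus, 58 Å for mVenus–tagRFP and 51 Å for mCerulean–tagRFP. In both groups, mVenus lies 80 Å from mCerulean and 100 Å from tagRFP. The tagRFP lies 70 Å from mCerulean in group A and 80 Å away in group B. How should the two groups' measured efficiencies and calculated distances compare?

If my distances came out wrong despite clean controls, I would suspect something singly labelled cells cannot show: energy relaying from mCerulean through mVenus to tagRFP. I can size that up.

Relative to mCerulean's own decay, each transfer rate is (R₀/r)⁶. That gives 0.085 to mVenus, and 0.150 or 0.067 to tagRFP in A or B. About 7% of excitations therefore reach mVenus, which passes on only 3.7% across 100 Å. The relay adds roughly 0.25 percentage points, whereas erasing the group difference would need about six points added to B alone.

I should also allow for mVenus competing for the donor's energy. This lowers direct transfer from the isolated-pair values of 13.0% and 6.3% to 12.1% and 5.8%. It slightly outweighs the relay, but sixth-root conversion leaves a net distance error below 1 Å.

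So, with the stated Förster radii and properly calibrated sensitised emission, I expect about 12.4% in group A and 6.1% in group B, giving roughly 71 Å and 80 Å. Group A should show twice the efficiency and correctly appear about 10 Å closer.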